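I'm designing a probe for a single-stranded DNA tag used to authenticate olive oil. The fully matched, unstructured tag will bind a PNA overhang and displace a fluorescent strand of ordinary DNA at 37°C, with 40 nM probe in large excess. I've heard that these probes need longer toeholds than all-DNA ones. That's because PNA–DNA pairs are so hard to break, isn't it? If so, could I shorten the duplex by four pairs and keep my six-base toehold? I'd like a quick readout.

Lengthen the toehold, since trimming four pairs barely changes the rate. In the unstructured sequence family where this behaviour is established, displacement at 37°C accelerates up to a hundredfold between two and ten toehold bases, without the plateau near six seen in all-DNA systems at room temperature. Even ten bases only approach 10⁵ M⁻¹s⁻¹.

Your explanation is less secure than the effect. Strong PNA–DNA pairing probably contributes, along with the warmer conditions. But that family's toehold might just be a weak binder at 37°C, in which case PNA would deserve little of the blame.

For planning, the time to 90% reaction is 2.3/(kC), where k is the rate constant and C is the probe concentration. With ten bases and 40 nM probe, trying k between 10⁵ and 3 × 10⁴ M⁻¹s⁻¹ gives roughly 10 to 32 minutes.

Time your own sequence using tags that pair with six, eight and ten overhang bases, plus a no-tag control. Record for at least an hour and until every trace flattens. Keep ten unless a shorter toehold matches its speed, and read samples after the measured 90% time.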